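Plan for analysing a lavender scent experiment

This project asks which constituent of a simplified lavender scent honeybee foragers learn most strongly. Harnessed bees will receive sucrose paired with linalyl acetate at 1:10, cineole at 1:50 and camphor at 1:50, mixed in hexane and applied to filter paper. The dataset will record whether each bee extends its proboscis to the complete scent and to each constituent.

Every constituent will be tested at 1:500, 1:50 and 1:10. We expect 1:500, tenfold below the weakest training level, to be decisive, because at training strength even a poor memory can produce extension and conceal differences.

Separate bees must first learn and discriminate each odorant at 1:500. Since support for this margin comes from few odorants, a pilot will check it. Uniformly high responses will prompt further dilution, and uniformly absent responses an intermediate level.

Each constituent will dominate in one group, and a fourth group will learn equal proportions. At least 30 bees per group will receive three pairings ten minutes apart, plus one next morning. Unrewarded tests will run from dilute to concentrated, randomised within levels and alternating with blend trials rewarded for 0.5–1 second. Bees that abandon the blend will be excluded and reported.

Cochran's Q will precede nine McNemar comparisons with the blend at 0.0056. We will publish proportions, since nonsignificance cannot demonstrate equality, and note that concentration is confounded with additional training. Rankings will apply only to these blends.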